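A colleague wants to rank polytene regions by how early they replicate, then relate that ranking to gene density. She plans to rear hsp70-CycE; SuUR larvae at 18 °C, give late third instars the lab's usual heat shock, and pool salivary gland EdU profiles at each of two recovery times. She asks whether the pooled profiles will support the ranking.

Her ranking treats recovery time as a stand-in for progress through S phase, and the usual 37 °C shock undermines that. These nuclei then start at scattered times, taking around two to three hours to all label, so pooling blurs regional order. After a 35 °C pulse, all are replicating by 90 minutes, although some spread in stage remains. She should choose larvae about to pupate, heat them for 30 minutes at 35 °C, let them recover at room temperature, and collect her two sets of profiles 70 and 90 minutes after the pulse.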